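The moisture rule in earthworm reproduction tests is supposed to keep worms comfortably damp. I read that it specifies a percentage of water holding capacity that suits artificial soil. Natural soils hold water more tightly in fine pores, so the same percentage leaves them too dry.

I also read about enlarging specimens in swelling gels. The gel's expansion factor predicts a trypanosome's length well but underpredicts the spacing of its surface microtubules. Different structures probably swell differently, though the reference spacing could be wrong. In both stories, a conversion that works for one thing is trusted for something unlike it.

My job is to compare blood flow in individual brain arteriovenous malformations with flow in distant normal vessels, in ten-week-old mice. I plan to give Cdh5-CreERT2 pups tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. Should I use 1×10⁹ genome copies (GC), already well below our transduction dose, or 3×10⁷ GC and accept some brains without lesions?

The first option only looks small beside a dose intended to transduce cells throughout the brain. That dose is my artificial soil, or my gel factor, and lesion formation is the thing it was never calibrated for. I probably need only rare initiating events, so the borrowed scale should run high. The analogy can't tell me how high, but the known yield at 1×10⁹ GC is nearly 60 lesions, with reduced survival. I'd lose animals and struggle to find undisturbed vessels.

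I'll take 3×10⁷ GC, which gives roughly two lesions and lets mice reach adulthood. As a rough guide, the mean count is the dose divided by 1.6×10⁷ GC, though this rests on only two doses. I'll pilot our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking spacing and survival at ten weeks, and enrol extra pups to cover about 15% lesion-free brains.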